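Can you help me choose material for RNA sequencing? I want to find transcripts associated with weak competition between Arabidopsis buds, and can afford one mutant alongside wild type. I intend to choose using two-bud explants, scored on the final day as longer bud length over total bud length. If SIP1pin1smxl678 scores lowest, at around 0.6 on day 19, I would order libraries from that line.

Check the order of growth before buying libraries. In SIP1pin1smxl678, one bud often dominates and stops before the other grows, so a low final score could have you sequencing a wrongly classified line.

Record both lengths daily in your candidates and plot top against bottom, day by day, for each explant. A path that tracks an axis and then turns toward the diagonal exposes hidden dominance. Report any such paths with the scores, without calling them weak competition, and choose a line whose active buds grow together along the diagonal.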